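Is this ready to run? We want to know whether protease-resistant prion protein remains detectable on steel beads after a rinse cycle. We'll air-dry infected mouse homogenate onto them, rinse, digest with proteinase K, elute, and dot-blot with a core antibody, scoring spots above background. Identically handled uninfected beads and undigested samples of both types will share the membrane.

Most people would worry that steel protects normal prion protein too, but your uninfected beads already test that.

A subtler concern is whether a true positive might look unfamiliar, since screens lose real cases that lack the feature they demand. Cells engineered to express a self-repressing clock protein can work well yet contain less of it overall, and so fail a screen for increased protein.

On steel, resistant prion protein can come through digestion weaker but without its usual 6–8 kDa downshift. That produces false negatives when someone judges by band position. Your protein may well stay unshifted, but a dot blot doesn't separate by size, and your antibody recognises trimmed and untrimmed molecules alike.

Run it as written. With both undigested samples positive and the digested uninfected beads blank, a spot from digested infected beads means that resistant protein remains.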